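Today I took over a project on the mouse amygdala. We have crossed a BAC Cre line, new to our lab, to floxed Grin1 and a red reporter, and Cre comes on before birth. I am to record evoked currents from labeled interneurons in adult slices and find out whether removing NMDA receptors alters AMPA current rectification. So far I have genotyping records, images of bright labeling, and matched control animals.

I need a pilot first, because early Cre guarantees little. In hippocampal neurogliaform cells, Nkx2.1-Cre nearly eliminates NMDA current, whereas Htr3A-Cre leaves about a quarter null and half in the control range, without improving as pups mature. Those fractions may not apply here.

With GABA receptors blocked, I will calculate each cell's isolated NMDA peak at +50 mV over its AMPA peak at −70 mV. If loss is uniform, I can pool. Otherwise pooling would dilute the effect, so I will separate cells below the control minimum and use their escaping neighbors as controls.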